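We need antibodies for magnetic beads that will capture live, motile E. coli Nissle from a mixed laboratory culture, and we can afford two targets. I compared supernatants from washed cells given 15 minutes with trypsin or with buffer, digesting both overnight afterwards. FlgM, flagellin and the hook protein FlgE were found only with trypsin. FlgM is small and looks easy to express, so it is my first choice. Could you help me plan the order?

Leave FlgM off the order and prioritise flagellin and FlgE, which belong to structures attached to the cell. Bead capture needs an attached target, and your comparison cannot establish that. FlgM is soluble and exported. Protease treatment can change its release or recovery, leaving a brief buffer control empty despite overnight digestion. That behaviour is a reasonable inference for E. coli from limited Salmonella evidence. Sort all remaining candidates into anchored, secreted and cytoplasmic groups, shortlist only anchored ones, and confirm antibody binding to washed, intact cells before coating beads.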